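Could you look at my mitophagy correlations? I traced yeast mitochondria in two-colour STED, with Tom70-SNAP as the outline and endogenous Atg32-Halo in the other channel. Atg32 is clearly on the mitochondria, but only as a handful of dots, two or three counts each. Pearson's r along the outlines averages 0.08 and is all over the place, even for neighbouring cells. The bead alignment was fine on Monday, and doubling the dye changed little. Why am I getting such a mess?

Your Atg32 signal is too sparse for Pearson's r to mean much. Endogenous Atg32 is scarce, Halo labels only some of it, and STED collects few photons per spot. You can see where it is, but its profile is largely chance detection, which pulls r towards zero and scatters it between cells. More dye is unlikely to help.

To check, image the same field twice and correlate Atg32 with itself. Poor agreement points to photon noise, though good agreement doesn't rule out incomplete labelling. Stain a strain without Halo too, since dots that faint could be background.

Next time, use Tom70-Halo with SiR for the STED outline, since Halo usually labels more densely than SNAP. Record GFP-tagged Atg32 in confocal before the STED scan, summing five to ten times more line repeats, and check registration. This limits the correlation to about 250 nm resolution, and GFP may still be dim, so pilot it at your lowest expression. Keep Atg32-Halo for confirming location.

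Fix the cells if movement blurs them. Respiratory growth raises Atg32 expression, so try lactate or glycerol medium, followed by an hour or two of nitrogen starvation. Report intensity alongside r, since more Atg32 alone can raise it. If it stays dim, try tandem GFP tags and check that mitophagy still works. Overexpression is a last resort because it can alter mitophagy.

I would also reconsider the measurement. Tom70 covers the outer membrane fairly evenly, so even bright Atg32 dots would correlate poorly with it. Count reproducible dots per micrometre of outline, or compare their distances to tips and constrictions with random positions on the same outline, pooling cells within each culture. For mitophagy initiation sites, Atg11 is a more informative second channel.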